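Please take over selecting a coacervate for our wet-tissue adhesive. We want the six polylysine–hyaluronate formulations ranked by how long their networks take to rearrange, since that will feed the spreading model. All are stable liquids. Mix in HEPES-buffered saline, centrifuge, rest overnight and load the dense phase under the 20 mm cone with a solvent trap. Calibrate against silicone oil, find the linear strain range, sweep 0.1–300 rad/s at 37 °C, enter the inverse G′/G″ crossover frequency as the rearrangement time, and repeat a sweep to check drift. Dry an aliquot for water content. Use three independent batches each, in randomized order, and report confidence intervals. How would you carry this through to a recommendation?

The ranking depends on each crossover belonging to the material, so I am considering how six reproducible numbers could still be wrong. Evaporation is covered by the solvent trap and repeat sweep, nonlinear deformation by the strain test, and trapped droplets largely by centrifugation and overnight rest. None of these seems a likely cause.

That leaves the step from crossover to rearrangement time. What must be true for the two to agree? The liquid has to behave nearly as one Maxwell mode, and nothing in the plan tests that. In a coacervate of two flexible polymers, I would expect fast conformational motion as well as slower reorganization of the ion-paired network, with both contributing to the moduli.

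I can check the consequence with an imagined sample whose modes have equal viscosities and times of 20 and 400 ms. Summing their moduli gives a single crossing near 45 rad/s, or about 22 ms, which is almost the fast time. A second sample with just one mode at 100 ms would rank as slower, although its network rearranges four times faster. I do not know how the modes are weighted in these six formulations, but replicates and calibration would not expose such a reversal.

I would run the preparation and sweeps as written, then fit G′ and G″ jointly to two Maxwell modes, using one only where the residuals show it is enough. If the slow mode lies near or below 0.1 rad/s, I would extend that sweep downward. I would rank by the slower time with confidence intervals across batches, leave unresolved differences tied, and recommend the formulation whose slow time best meets the spreading target.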